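Reactions do not necessarily end when an experimenter applies a stopping treatment. Mouse blood kept on ice can lose arginine and gain ornithine, probably through continuing arginase activity. Tubes are affected unevenly but in the same direction, so neither averaging nor a fixed correction recovers the circulating levels.

SpyCatcher and SpyTag, protein partners that link permanently, offer a harsher example. Even after boiling in detergent they may continue linking during storage, possibly because SpyCatcher refolds, and a later gel exaggerates the coupling. Both procedures leave reactants together with time to spare.

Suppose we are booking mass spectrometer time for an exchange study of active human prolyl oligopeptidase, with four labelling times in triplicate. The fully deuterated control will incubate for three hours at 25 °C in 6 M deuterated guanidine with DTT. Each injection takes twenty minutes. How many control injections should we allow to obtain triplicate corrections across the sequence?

The count depends on whether the control survives its incubation, because a reaction that persists through a hold will damage every replicate. Guanidine corresponds to the ice or the boiling, and the protease supplies both reactants. Its usual restriction to short substrates does not prevent self-cleavage here, probably because unfolded copies become accessible to active ones. Certain peptides containing proline or alanine drop out, and three injections would simply repeat the gaps.

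Blood can be spun and gels run immediately, whereas this control needs time to exchange. Allow six injections, or two hours, for two kinds of control in triplicate. For the first, block the folded enzyme with an active-site inhibitor. The necessary dose is unsettled, so begin with a 13-fold molar excess for 30 minutes at 25 °C and schedule an activity assay before denaturation. For the second, add solvent alone, since covalent modification can hide the catalytic peptide. Take that peptide's value from the uninhibited set if it survives, and the vulnerable peptides' values from the inhibited set.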